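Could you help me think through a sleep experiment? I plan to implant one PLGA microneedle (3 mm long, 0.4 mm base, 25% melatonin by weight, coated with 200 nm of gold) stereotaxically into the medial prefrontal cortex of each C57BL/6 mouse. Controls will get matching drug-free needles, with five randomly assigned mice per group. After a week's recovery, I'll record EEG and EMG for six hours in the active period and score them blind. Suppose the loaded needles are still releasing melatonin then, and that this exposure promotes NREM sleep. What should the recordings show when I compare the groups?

Let's draw the two groups side by side. Both get surgery, a PLGA needle and a gold surface in the same cortex, and only one gets melatonin. An intact gold coat could hold the drug in, but we are assuming that release continues at recording and that the exposure promotes NREM sleep.

Could the implant itself disturb the region? A needle with a 0.4 mm base will cause some local injury and gliosis, which will not have fully settled after a week. The gold is fairly inert, and we are passing no current through it. Since the controls carry the same implant, those effects should largely be shared. To change our answer, the damage would have to differ substantially between groups or disrupt sleep enough to swamp the drug response. Neither is likely from one small cortical track.

We might also worry that C57BL/6 mice make very little melatonin. However, that is a defect in synthesis, and they retain melatonin receptors, so supplied drug can still act. Recording in the dark, active period helps us too, because controls will be awake much of the time, leaving room for sleep to increase.

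So we should see more NREM sleep and less wakefulness over the six hours in the melatonin group, meaning more epochs of high-amplitude, slow EEG with low EMG activity. That could come from longer or more frequent bouts, and REM sleep need not change. We can attribute the difference to melatonin released from the implant.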